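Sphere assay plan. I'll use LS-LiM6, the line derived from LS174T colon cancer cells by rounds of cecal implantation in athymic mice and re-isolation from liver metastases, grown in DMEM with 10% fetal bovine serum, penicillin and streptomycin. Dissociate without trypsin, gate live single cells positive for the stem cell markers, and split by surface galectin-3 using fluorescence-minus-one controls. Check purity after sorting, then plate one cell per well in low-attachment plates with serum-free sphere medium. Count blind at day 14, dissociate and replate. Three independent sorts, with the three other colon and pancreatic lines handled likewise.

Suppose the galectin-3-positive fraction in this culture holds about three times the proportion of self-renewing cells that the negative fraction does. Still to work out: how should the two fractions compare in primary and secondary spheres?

With one cell per well, spheres cannot arise by aggregation, so the fraction of wells with a sphere estimates the fraction of cells able to found one. If both fractions survive sorting equally and self-renewing cells account for most spheres, a threefold difference in their frequency carries through to the primary count. Imperfect purity, or spheres from short-lived progenitors, would narrow it somewhat.

Could the line have been swapped or overgrown during its mouse passages? That would affect the name attached to the result, but both fractions come from the same culture, and the threefold difference is a property of that culture. Nothing here suggests a mix-up, and it would not alter the predicted counts.

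For scale, illustrative efficiencies of 6% and 2% would give about 30 and 10 spheres per 500 wells. I need several plates per fraction and should calculate the ratio within each sort, expecting some scatter.

Replating asks a different question, because the primary round has already selected sphere founders from both fractions. The negative fraction has fewer self-renewing cells, but nothing in the supposition makes each one less capable. If founders are equivalent, their spheres will contain similar proportions of self-renewing cells and replate at similar efficiency. A persistent advantage per replated cell would point to an additional difference, such as better maintenance of self-renewal. I will therefore record both efficiency per replated cell and total yield per originally sorted cell.

The galectin-3-positive fraction should give about three times as many primary spheres. Both fractions should give secondary spheres, with the positive fraction keeping roughly its threefold lead per originally sorted cell, although efficiencies per replated cell may be similar.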